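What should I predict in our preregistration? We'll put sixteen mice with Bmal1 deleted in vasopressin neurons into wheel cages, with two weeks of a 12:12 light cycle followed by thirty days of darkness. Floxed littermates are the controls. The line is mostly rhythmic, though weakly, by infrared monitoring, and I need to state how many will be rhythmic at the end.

Your only guide comes from a different assay than the one you'll use. Strong rhythms tend to show up however you measure them, but the survival of feeble ones can depend on the behaviour and the week examined. Borrowing the infrared figure will probably make your forecast too high, particularly if you expect exercise to help.

Predict split, long-period running at first, followed by loss of rhythm after roughly 10–20 days in darkness. Only a small minority should remain rhythmic on wheels, even though home-cage rhythms usually last. This has no known explanation and labs don't all agree, so register it as a prediction to test.

Specify chi-square periodograms for days 1–10 and 21–30, since a whole-record analysis can pass a mouse on its early cycles alone. Require rhythmic controls and enough running in both windows, and record motion simultaneously to see whether any loss extends beyond the wheel.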